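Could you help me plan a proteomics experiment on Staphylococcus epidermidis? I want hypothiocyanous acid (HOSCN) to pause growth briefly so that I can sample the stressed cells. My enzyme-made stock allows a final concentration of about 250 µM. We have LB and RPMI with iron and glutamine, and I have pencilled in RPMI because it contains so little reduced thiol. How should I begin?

Begin in LB, and make RPMI earn its place. Low thiol content suggests that more oxidant will survive, yet *Staphylococcus aureus* is more sensitive in LB. There, roughly 135–250 µM pauses growth for one to two hours, while 250 µM does little in supplemented RPMI. That ranking is unexplained and rests on strain COL, so check it for your species. Give cultures in both media your top dose from one fresh batch, at equal density, alongside buffer controls. Follow optical density for four hours, then titrate wherever growth stalls and recovers.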